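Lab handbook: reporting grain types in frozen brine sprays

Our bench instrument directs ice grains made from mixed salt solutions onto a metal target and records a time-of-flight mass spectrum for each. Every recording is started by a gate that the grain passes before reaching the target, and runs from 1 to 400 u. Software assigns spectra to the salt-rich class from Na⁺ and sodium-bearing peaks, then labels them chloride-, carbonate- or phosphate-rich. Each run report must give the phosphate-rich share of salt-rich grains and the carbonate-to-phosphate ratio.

The usual calculation divides the subtype count by the whole salt-rich count, and it can mislead when some recordings lack a line that one subtype needs to enter the class. That appears to happen on Cassini's Cosmic Dust Analyzer, where arriving Na⁺ can start a recording and so be left out of it. Phosphate grains can then go unrecognized while chloride and carbonate grains are identified by their clusters, and comparisons are best confined to impact-triggered spectra.

On our instrument, the gate starts every recording before any ions form, and each spectrum begins at 1 u. No subtype can lose Na⁺ through triggering, so use the ordinary calculation on the whole class.

1. Apply the routine quality criteria equally to all spectra in the run. Using different thresholds for different subtypes would distort their proportions.

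2. Count all accepted salt-rich spectra and call the total N. They were all acquired in the same way, so taking a subset would only cost precision.

3. Count the phosphate-rich spectra, k, using the peaks at 125, 165 and 187 u. Count the carbonate-rich spectra, c, from the same set, so that both numbers describe one population.

4. Report p = k/N with standard error √[p(1−p)/N]. When k is small, give an exact binomial interval, because a symmetric error bar describes rare counts poorly.

5. Report c/k as the carbonate-to-phosphate ratio, with no correction factor. Include both counts so that readers can judge its precision. If k is zero, give the counts and an upper limit on p, since the ratio is undefined.

6. State the start signal and recorded mass range in the report. Anyone comparing the run with spacecraft data will need to know that the low-mass lines were recorded for every grain.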